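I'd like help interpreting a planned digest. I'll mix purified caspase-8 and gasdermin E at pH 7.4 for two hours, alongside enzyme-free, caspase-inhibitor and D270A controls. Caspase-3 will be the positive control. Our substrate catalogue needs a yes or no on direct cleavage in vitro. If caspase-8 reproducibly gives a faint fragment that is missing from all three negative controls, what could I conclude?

A faint band from a single buffer gives me pause, because an enzyme tested away from its preferred conditions can look worse than it is. Indeed, caspase-8 cuts this protein more readily at pH 6.5. That would mislead you if you were ranking the enzymes or dismissing a role in acidified cells.

But your catalogue asks only whether cutting occurs, and better conditions could only strengthen a band that you already had. The purified components and controls would support direct cleavage dependent on Asp270. Run the digest as planned and, given that result, enter yes with the assay conditions.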